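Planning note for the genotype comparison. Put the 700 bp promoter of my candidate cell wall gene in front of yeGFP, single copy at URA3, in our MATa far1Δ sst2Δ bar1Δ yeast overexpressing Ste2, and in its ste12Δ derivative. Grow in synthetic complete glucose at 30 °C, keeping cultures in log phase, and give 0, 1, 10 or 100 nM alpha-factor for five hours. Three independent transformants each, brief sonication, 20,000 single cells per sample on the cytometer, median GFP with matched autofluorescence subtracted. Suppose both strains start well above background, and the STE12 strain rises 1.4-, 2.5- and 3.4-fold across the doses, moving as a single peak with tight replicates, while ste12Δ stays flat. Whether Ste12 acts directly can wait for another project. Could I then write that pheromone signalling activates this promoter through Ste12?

The rise is graded, reproducible and absent without Ste12, so I believe the fluorescence. Both strains start above background, so the flat mutant isn't a detection floor. Sonication and single-cell measurement deal with pheromone-induced clumping, and matched subtraction covers autofluorescence. A nonspecific effect of the peptide's solvent should appear in both strains.

But I'm measuring GFP per cell, and yeGFP is stable, so it also records cell size and how quickly division dilutes it. Alpha-factor can change both. Does far1Δ dispose of that? It removes the main route to G1 arrest, but strong signalling can still slow proliferation and alter morphology without Far1. My other modifications favour exactly that regime: sst2Δ removes a major brake on signalling, and bar1Δ lets the peptide persist for five hours. Keeping cultures in log phase prevents nutrient exhaustion without showing that they divide equally fast.

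Could the effect be large enough? Assuming a typical 90-minute doubling time and unchanged synthesis per cell, a complete halt to division would add about 2.3 times the starting GFP in five hours, giving 3.3-fold. I don't expect complete arrest in far1Δ, but partial slowing, with larger cells making more protein, could supply a substantial part of my signal. It would also give a single moving peak and tight replicates.

Does ste12Δ rescue the argument? No, because losing Ste12 cripples the pheromone response broadly, so those changes in growth and shape would probably disappear too. Leaving directness aside allows an indirect route to the promoter, such as cell wall stress, but I still have to show that the promoter became more active.

Activation may well be real, but I'm confident these data alone don't establish it. I'll run a pheromone-insensitive constitutive promoter driving the same yeGFP at URA3, in both strains at the same doses, and write that sentence only if my candidate rises clearly beyond that control in the STE12 strain alone.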